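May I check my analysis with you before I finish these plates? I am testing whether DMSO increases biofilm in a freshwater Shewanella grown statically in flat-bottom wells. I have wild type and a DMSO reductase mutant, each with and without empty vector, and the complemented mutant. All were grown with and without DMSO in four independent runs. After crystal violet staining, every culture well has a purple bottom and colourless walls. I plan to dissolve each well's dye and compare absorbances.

Go ahead with one extraction per well. Totals become misleading when a heavy ring at the air–liquid interface, sometimes enlarged by an empty vector, drowns out a change on the bottom. Your walls are colourless in every strain and condition, so the total already measures the bottom film, and splitting the extraction would gain nothing.

Add the same volume of 30% acetic acid to every well, cover for 15 minutes, mix and transfer 100 µL to a fresh plate. Read at 590 nm and subtract medium-only wells that were stained and washed alongside. Dilute any extract above the reader's linear range and correct for that dilution.

Average the technical replicates, then calculate each strain's ratio with and without DMSO within each run. Compare those responses between strains, treating the four runs as your replicates. The plasmid-free pair tests the gene's role, and the complemented mutant should be judged against the empty-vector strains. Measuring dimethyl sulfide will confirm independently that the restored gene works.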